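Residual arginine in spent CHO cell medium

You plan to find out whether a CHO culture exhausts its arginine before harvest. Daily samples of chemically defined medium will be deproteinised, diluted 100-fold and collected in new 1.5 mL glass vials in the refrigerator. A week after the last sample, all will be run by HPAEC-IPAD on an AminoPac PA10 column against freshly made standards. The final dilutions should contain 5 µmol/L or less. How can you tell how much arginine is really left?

A quick reading could show arginine remaining in a culture that has run out. Unwashed glass adds a peak at the early position where arginine elutes, and the peak grows during storage. Expect roughly 0.6 µmol/L of apparent arginine in a fresh 1.5 mL vial and about 2.4 µmol/L after a week at 4 °C. Multiplied by your dilution factor, the latter becomes about 240 µmol/L in the medium. Fresh standards and a fresh blank cannot correct for this, because they have not had time to accumulate the same signal.

The most important fix is to put samples, standards and blanks in polypropylene vials. Water in these gives only a slight negative signal at arginine's position, which stays stable over a refrigerated week.

The glass effect is known for one supplier's vials and micro-inserts on this column, and other makes or lots may behave differently. Test yours before committing samples to it.

1. Fill glass and polypropylene vials with the same pure water, and inject from both straight away.
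2. Refrigerate another set for as long as your earliest sample will wait, then inject those.
3. Run a low arginine standard in polypropylene on each occasion to locate the peak and estimate its size.
4. Compare any peak seen only in glass with your lowest sample. If no peak appears at either time, your glass does not add this bias.
5. If you need glass that fails the test, soak it in detergent for 12 hours, rinse it thoroughly with pure water and dry it at 80 °C.
6. Repeat both blanks after washing. The treatment clears fresh blanks, but it is not known whether the peak stays away during storage.

Unless your glass passes at both times, collect the series in polypropylene and judge depletion from those readings.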